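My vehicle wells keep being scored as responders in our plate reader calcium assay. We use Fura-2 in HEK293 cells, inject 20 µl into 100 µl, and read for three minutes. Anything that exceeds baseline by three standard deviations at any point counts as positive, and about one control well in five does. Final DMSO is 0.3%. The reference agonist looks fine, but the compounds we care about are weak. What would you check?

I'd check the scoring rule first, because it could produce this rate from noise alone. A single reading exceeds three standard deviations about 0.13% of the time, so 150 independent readings give roughly an 18% chance of at least one crossing. Estimating the deviation from a short baseline makes it worse.

Plot the vehicle traces aligned to injection, along with their separate 340 and 380 signals, and look at when they cross.

1. Isolated spikes at random times mean noise. Score the mean ratio change over a fixed window, perhaps 10 to 60 seconds after injection, guided by a low dose of reference agonist. Record at least 30 seconds of baseline and compare against vehicle wells on the same plate.

2. A transient just after injection suggests shear or solvent, and HEK293 cells readily respond to ATP released by disturbance. Compare no injection, buffer alone and vehicle. If buffer does it, slow the injector, match temperatures and use poly-D-lysine plates. If only vehicle does, aim for 0.1% DMSO, since your 0.3% final means 1.8% in the injected solution. An abrupt step with both channels falling suggests dislodged cells or an optical artefact.

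3. Late crossings on a rising baseline suggest drift, often from dye leakage. Read soon after washing, keep the delay consistent and subtract the average vehicle trace. Probenecid at 1 to 2.5 mM can help if leakage persists.

Rescore your existing data first, as that may be all you need. On the next plate, spread at least 16 vehicle wells across the layout and set the cutoff at their mean score plus three standard deviations. Include the reference agonist near its EC20 to show that weak responses are still detected.

Run compounds in triplicate and confirm hits with a concentration series on another day, with dye-free wells to catch UV fluorescence. If they remain borderline, add replicates or try a brighter dye such as Cal-520.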